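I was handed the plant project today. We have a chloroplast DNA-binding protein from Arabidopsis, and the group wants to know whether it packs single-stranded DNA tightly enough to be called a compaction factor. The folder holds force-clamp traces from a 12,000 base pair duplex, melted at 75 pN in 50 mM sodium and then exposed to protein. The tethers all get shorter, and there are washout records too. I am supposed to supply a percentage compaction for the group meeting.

I could divide the drop by the starting length, but where is the other strand? Nobody removed it, so it is probably dangling from the tether. If our protein ties it to the loaded strand, each will carry 37.5 pN and stretch less. That would be perfectly reproducible and could dwarf any real compaction.

I need the size of that effect first. I will fit bare single-stranded DNA in our buffer with x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). For now I can use a contour length L of 0.565 nm/nt, a persistence length p of 0.72 nm, a modulus S of 800 pN and kT of 4.11 pN·nm. Then x(75) − x(37.5) is about 0.05 nm/nt, nearly 600 nm here. I could report 8% compaction for a protein that compacts nothing! If our drops are that size, coupling is my first explanation. If they are smaller, it could be partial.

This assumes one strand starts out bearing the load with its partner still present. It fails if the partner has gone, both are taut, or we made base-paired S-DNA, though our low salt favors peeling.

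The traces cannot show me bridging directly, and this protein may not do it, so I need a real single strand. I will nick one strand twice, overstretch to release the piece between, verify the bare curve, and repeat at 75 pN in the same buffer.

If the drop mostly disappears, I must exclude poor binding before crediting the second strand. Washout gives me koff, the observed rate at concentration c gives kon = (kobs − koff)/c, and occupancy follows as c/(c + koff/kon). Should binding be irreversible, I will try a mutant that cannot oligomerize. Similar rates on both substrates would not rescue the old amplitudes.

My percentage will come from the single strand at several forces, since tension opposes packing. Fitting a quick release after equilibration at high force will separate L from p. Under about 10 pN, I must allow for hairpins opening and adding length.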